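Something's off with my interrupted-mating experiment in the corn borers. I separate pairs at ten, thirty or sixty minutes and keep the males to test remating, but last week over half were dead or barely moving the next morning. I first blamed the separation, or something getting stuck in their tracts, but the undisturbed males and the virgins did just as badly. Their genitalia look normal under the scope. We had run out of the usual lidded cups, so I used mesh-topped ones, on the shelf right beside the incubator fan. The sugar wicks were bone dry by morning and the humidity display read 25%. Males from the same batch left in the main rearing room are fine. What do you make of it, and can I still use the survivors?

Your males almost certainly dried out. Mesh lids, moving air, 25% humidity and dry wicks can kill small moths overnight, and losing the sugar would have added to it. The equally sick virgins and undisturbed males clear your separation procedure, while the healthy males in the rearing room argue against a bad batch.

Go back to lidded cups, or cover the mesh with pinholed film, and move them away from the fan. Aim for 60 to 80% humidity, using a loosely closed box with damp paper towels if necessary. Feed 10% sucrose from a filled tube with a cotton wick, and provide plain water too.

Before the next run, leave ten spare males overnight in the corrected setup with a temperature and humidity logger at cup level. If they are fine, carry on. If not, look for a hot spot on that shelf or residue on the replacement cups, and hold males in the rearing room meanwhile.

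I would not use the survivors for the remating results. Dehydration can reduce courtship and ejaculate size even after they look recovered, and they are a selected, hardier subset. Give them water and keep them for practicing separations, then repeat all treatments with fresh males. Data from the original matings, including transfer to the females, remain usable if those matings took place before the exposure.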